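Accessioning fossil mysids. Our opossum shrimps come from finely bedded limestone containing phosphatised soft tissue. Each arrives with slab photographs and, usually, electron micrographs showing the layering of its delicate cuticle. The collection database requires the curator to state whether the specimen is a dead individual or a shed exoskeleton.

Base the entry on muscle and articulation, and enter "indeterminate" if layering is all you have. Thin-shelled prawn moults can retain fine endocuticle laminae, so the lobster rule that lamination indicates a carcass cannot be assumed for mysids.

1. Confirm that comparable mysids from the same beds routinely preserve muscle. Otherwise its absence tells you nothing.
2. Search each body under visible and 365 nm ultraviolet light, which reveals faint remains. Both muscle and cuticle glow.
3. On empty-looking bodies, take spectra from several 1 mm² spots through a 410 nm long-pass filter. Divide each by its maximum and compare with local muscle and cuticle, to catch overlooked tissue.
4. Note selective carapace loss, but only given quiet water and rapid covering, because exposed carcasses lose carapaces too. This pattern comes from prawns, so apply it cautiously.
5. Record bodies with muscle as carcasses and well-exposed bodies lacking expected muscle as moults, stating your evidence. Leave others indeterminate.
6. Compare micrographs between these groups before trusting any cuticle feature in mysids.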